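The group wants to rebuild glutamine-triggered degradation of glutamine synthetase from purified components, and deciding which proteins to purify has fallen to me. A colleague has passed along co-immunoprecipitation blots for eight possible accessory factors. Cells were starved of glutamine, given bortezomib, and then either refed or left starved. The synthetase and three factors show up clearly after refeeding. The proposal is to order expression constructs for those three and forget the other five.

Omitting a needed component could cost us months, so those five negatives deserve the closest look. Every one comes from proteasome-inhibited cells. An inhibitor can give more bait and more of some partners while reducing others, which means three good bands cannot certify five blanks.

This bait is also an enzyme regulated by its own product. Preserving it might shift metabolite levels enough to release a partner. That is speculation, and the limited evidence for weakened binding involves a different enzyme and MG-132, so I need my own comparison.

First I'll follow bait and partners after refeeding without bortezomib, looking for a short interval that captures binding. Losing some synthetase is fine, and I can harvest more plates. At that interval, I'll process starved and refed cells, each with and without drug, on the same day, using refed lysate for control IgG. For all eight factors, I'll calculate (partner signal − background) / precipitated synthetase signal.

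Anything specifically recruited under either condition goes on the purification list. We can order the first three now, but the other five remain open.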